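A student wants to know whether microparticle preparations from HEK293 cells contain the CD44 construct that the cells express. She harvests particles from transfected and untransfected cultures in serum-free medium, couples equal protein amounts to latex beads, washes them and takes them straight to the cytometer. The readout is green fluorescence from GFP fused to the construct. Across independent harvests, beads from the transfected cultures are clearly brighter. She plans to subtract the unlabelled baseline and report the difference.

Dismissing this shift as sticky staining would throw away a sound result. That concern arises when a fluorescent antibody is added. Antibodies can adhere to latex or to particles lacking their target, and an isotype need not adhere equally. Such experiments need the same antibody tested on antigen-negative particles and on blocked, empty beads. Here the light comes from GFP made by the cells, and no antibody enters the tube, so ordinary baseline subtraction is right.

The calculation follows from the sources of light. A bead carrying unlabelled particles gives

U = B + P,

where B is bead and instrument background and P is particle autofluorescence. A bead carrying particles from transfected cells gives

F = B + P + G,

where G is the GFP contribution. The same beads and settings make B equal in both tubes, while matched preparation and loading make P approximately equal. It follows that

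G ≈ F − U.

She can therefore proceed as planned.

1. Acquire both samples with identical settings, keeping the signals within the detector's range.
2. Gate single beads by scatter, because clumps carry more material and appear brighter.
3. Record the median green fluorescence of each sample.
4. Subtract the untransfected median from the transfected median for each harvest.
5. Report the average difference and its variation across harvests, alongside the spread of the baseline readings.

A difference consistently above that spread shows that the preparations contain the construct's fluorescent tag. There is no call for an isotype, an antibody-only tube or a change in staining order, because nothing was stained.

Her conclusion should stay with what was measured. GFP can be seen on either side of a membrane, so the signal does not establish surface exposure. Each bead also collects many particles, so the result describes the preparation as a whole and does not give the percentage of individual particles carrying the tag.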